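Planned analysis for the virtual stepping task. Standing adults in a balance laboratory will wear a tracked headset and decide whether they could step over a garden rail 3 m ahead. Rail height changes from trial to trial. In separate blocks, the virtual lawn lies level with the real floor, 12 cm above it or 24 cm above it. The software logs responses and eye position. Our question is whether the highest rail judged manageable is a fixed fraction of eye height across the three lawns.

The main decision is which eye height to divide by. Tracking gives the position of the eyes, but people in a displayed scene may experience their eye level well away from the geometric horizon. That level may also rise with the lawn. Subtracting the lawn offset would then exaggerate the experienced change and could create an apparent breakdown of scaling.

First, we will fit each participant's responses for each lawn and define A as the rail height, above that lawn, accepted half the time.

Second, once the judgments are finished, participants will revisit the scenes in random order, standing in the same place and posture, with the rail fixed at 40 cm. They will adjust a thin horizontal line, drawn at the rail's distance, until it seems level with their eyes. We will average six adjustments per lawn, three descending and three ascending. Adjustments in an empty field will check for bias unrelated to the garden.

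Third, subjective height H will be the mean line height minus the height of that block's lawn. Because the line lies at the rail's distance in world coordinates, no conversion from screen units is needed. Its offset from the geometric horizon will be stored separately, as the line can move upward even while its height above the lawn shrinks.

Fourth, we will calculate A/H and A/G, where G is tracked eye height minus lawn offset. Both will be reported, with confidence intervals for within-participant contrasts. A ratio should stay constant if judgments scale to its denominator.

Fifth, we will divide the fractional change in A by the fractional change in H, and then by that in G. Full scaling gives one.

Subjective scaling has only slender support, and findings for doorways on screens may not carry over to headsets. These contrasts will test it here, allowing that cues such as grass texture may also affect judgments.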